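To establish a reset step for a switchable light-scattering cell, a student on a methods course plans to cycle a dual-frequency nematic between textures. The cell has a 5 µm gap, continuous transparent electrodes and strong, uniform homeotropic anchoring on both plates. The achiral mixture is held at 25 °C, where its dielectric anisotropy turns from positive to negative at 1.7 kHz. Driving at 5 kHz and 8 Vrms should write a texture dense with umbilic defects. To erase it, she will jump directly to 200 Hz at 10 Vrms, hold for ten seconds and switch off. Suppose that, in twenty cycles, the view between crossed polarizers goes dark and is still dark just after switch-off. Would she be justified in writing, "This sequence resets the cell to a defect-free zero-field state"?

The thing to examine is whether darkness could conceal a surviving defect, since a field can squeeze distortions into regions too thin to see, only for them to reopen later.

That depends on what she has written into the cell. At 5 kHz the negative anisotropy tilts the director away from the normal, and umbilics form where different tilt directions meet. They have no singular core and exist only while the surrounding material is tilted. At 200 Hz, well below the crossover, the field pulls the director back to the normal, so they can disappear without having to meet and annihilate. The electrodes are continuous, leaving no gaps within the driven area to shelter them.

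Could something return at zero field? A chiral mixture might trap twisted structures, and planar or patchy anchoring might restore a texture. Here the mixture is achiral and both plates strongly favour the same uniform state as the erasing field, so switching off releases no stored distortion. The abrupt frequency jump might cause transient backflow, but any wall or disclination loop that survived it would have tilted material around it, which should leak light once the field is removed.

Is the timing adequate, then? With a typical rotational viscosity of 0.1 to 0.3 Pa·s and an elastic constant near 15 pN, a 5 µm cell relaxes in a few tens of milliseconds. Ten seconds is hundreds of relaxation times, and even a look just after switch-off should catch a compressed structure reopening. Heating from the write step would raise the crossover frequency, leaving 200 Hz still further inside the positive regime.

Finally, a uniform planar state aligned with a polarizer also looks dark, but neither the field nor the anchoring supports one here.

Given twenty cycles with that outcome, she would be justified in writing the sentence, and she can proceed as planned.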